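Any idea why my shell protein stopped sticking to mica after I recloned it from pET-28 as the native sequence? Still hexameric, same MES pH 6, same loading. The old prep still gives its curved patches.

My best bet is that you removed the part that was sticking. The usual pET-28 constructs carry a His tag, which is partly protonated at pH 6 and helps bind negatively charged mica. The native protein can be perfectly hexameric and still have little affinity for it.

If you're after the curvature, go back to the tagged construct, linker included, in the same MES without magnesium. The flexible tag probably holds the sheet just off the mica and lets it bend, whereas direct adhesion can flatten it.

If you need the native sequence, or only lattice packing, try these in order, on freshly cleaved mica:

1. Add 10 mM MgCl2 to both the adsorption and imaging buffers, going up to 25 mM if needed. Keep NaCl or KCl at or below about 50 mM, since they compete for the surface.
2. Load five to ten times more protein and leave it for 30 to 60 minutes in a humid chamber.
3. Drop to pH 5.5, watching for precipitation, or replace the magnesium with 1 to 2 mM NiCl2.
4. If it still won't bind, use poly-L-lysine or APS-treated mica, accepting that stronger binding may give poorer order.

To confirm the cause, cut the tag off some old prep with thrombin, if it has the N-terminal site, remove the peptide and image it beside a mock digest. If it still sticks, exchange both preps into the same buffer to check for salt carryover.

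The native patches may come back flat, lower or the other way up, which wouldn't prove the curvature was a tag artifact. To test that, see whether it survives a different linker or a short lysine tag.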